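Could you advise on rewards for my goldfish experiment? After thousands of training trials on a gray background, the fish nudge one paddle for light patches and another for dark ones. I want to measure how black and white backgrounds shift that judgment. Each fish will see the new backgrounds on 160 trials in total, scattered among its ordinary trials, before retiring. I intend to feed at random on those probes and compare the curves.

Go ahead with random feeding. Rewards erode a measured illusion when animals spend thousands of trials in the biasing contexts and learn that offsetting their perception pays. That calls for a reward boundary that tracks each context's estimated perceptual shift. Your fish meet the new backgrounds only 160 times, and food on those trials favors neither answer.

Keep rewarding gray trials normally, and feed on half the probes regardless of choice. Fit a cumulative normal with lapses for each background, then report each midpoint minus the gray midpoint, with confidence intervals.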